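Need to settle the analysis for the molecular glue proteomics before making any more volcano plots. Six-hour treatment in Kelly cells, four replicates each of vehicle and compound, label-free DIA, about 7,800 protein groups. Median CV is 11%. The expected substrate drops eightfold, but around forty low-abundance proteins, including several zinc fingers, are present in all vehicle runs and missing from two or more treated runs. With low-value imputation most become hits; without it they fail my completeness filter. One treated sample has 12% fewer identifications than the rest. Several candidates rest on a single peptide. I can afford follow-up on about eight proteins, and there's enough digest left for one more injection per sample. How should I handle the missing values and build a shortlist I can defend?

Skip imputation and make two lists, since consistent disappearance is what a good glue substrate can look like. For proteins with at least three values per group, use limma at 5% FDR with a twofold cutoff. Rank the rest by detection, putting 4/4 vehicle versus 0/4 treated first, then 1/4. Favor those well above the detection limit in vehicle, and plot them beside the volcano.

Check whether the missing values cluster in your weaker sample. Keep it unless its chromatography, intensity distribution or PCA position is abnormal, but don't count its absences as evidence, and require hits to survive its removal.

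Then inspect the forty candidates in Skyline. You want coeluting fragments in vehicle that shrink at the same retention time after treatment, ideally for two unique peptides. Keep single-peptide hits if the traces are clean and the sequence is unique, which matters among zinc finger paralogs.

Spend the remaining digest on scheduled PRM in randomized order, covering about twenty candidates from both lists, your known substrate and a few stable proteins. Test the method on spare Kelly digest first. If PRM isn't available, use narrower-window DIA.

Choose your eight by confirmed effect size and peptide agreement. In fresh cells, test a two-hour treatment, MLN4924 rescue (for a cullin ligase) and mRNA levels to separate direct substrates from downstream changes.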